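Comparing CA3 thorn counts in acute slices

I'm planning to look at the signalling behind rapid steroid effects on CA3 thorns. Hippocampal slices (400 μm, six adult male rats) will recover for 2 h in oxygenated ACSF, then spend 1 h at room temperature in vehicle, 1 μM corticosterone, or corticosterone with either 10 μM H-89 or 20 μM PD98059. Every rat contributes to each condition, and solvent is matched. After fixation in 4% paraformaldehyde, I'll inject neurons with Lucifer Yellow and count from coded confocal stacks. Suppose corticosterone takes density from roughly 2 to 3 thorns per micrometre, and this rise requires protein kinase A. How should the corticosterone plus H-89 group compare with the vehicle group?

I first wonder whether H-89 arrives in time. The slice centre is 200 μm from either face, which means a few minutes of diffusion at roughly 100 μm² per second. Tissue binding slows that, but it also slows corticosterone, and building thorns probably takes tens of minutes. Each millilitre of bath holds 10 nmol of inhibitor against a few microlitres of tissue per slice, so depletion is unlikely. Cellular ATP competes with H-89, but 10 μM is ordinarily enough to inhibit most protein kinase A activity.

Could H-89 remove thorns by itself? To mimic a complete block, it would have to eliminate about one thorn per micrometre, equal to half the resting density, within an hour at room temperature. Established adult thorns should turn over far more slowly, so I'd expect little basal loss. An inhibitor-only condition would document that, but its absence doesn't change my prediction.

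If the rise requires protein kinase A, I expect corticosterone plus H-89 to be about the same as vehicle, at roughly 2 thorns per micrometre, compared with 3 for corticosterone alone.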